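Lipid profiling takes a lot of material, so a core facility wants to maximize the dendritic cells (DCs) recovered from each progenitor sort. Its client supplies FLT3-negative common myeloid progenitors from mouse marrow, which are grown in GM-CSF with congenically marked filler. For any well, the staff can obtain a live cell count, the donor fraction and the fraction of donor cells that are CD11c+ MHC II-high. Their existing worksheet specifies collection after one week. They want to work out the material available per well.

Start with what a well contains on day t. Of N(t) live cells, a fraction d(t) is donor-derived, and a fraction f(t) of those are DCs. The yield is therefore Y(t) = N(t) × d(t) × f(t). Maximize this product, since f can rise while cell numbers fall.

Next, consider what moves Y. It grows while precursors become DCs faster than DCs are lost, so the peak depends on how long the starting cell takes to supply them. Monocyte-dendritic cell progenitors give a peak by about day 7, which fits the worksheet. FLT3-negative common myeloid progenitors are slow, like granulocyte-monocyte progenitors, whose mainly CD32b-positive DCs peak after the second week. Seeding more cells does not remove that lag, and two extra days cannot cover it.

It follows that the culture must span three weeks. Seed 500–1,000 progenitors with 50,000 filler cells per well, and replace half the GM-CSF medium every three to four days. Provisionally harvest on days 16–21. The timing evidence comes from one laboratory, so measure Y in replicate wells on days 7, 14, 17 and 21, and take the largest.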